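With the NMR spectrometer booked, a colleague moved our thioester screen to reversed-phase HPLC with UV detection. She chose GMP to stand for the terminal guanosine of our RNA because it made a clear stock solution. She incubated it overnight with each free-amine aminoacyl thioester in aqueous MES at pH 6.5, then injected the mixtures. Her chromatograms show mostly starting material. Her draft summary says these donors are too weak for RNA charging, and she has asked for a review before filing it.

The summary should wait until the screen has been repeated with guanosine. GMP is a poor stand-in because a 5′-phosphate monoester strongly suppresses this reaction, probably through extra negative charge that raises the pKa of the ribose diol. The corresponding phosphate in RNA is a diester with one charge, and diesters react comparably to bare nucleosides. The bias arises in the reaction vial, so it affects HPLC just as it does NMR.

She should handle guanosine's low solubility by working at about 2 mM and checking that it has dissolved. It needs no protecting group, as its 5′-hydroxyl is scarcely acylated. Each vial should contain 200 mM free-amine thioester in 0.5–1 M MES at pH 6.5 and stand at room temperature. Matching vials with 2 mM GMP are worthwhile, because other groups have had mixed results and she should see whether the gap appears here. She should also include 2′-deoxy and 2′,3′-dideoxy nucleosides, which ought to give very little ester.

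She can sample over at least a day, keeping aliquots cold and mildly acidic and injecting promptly to limit hydrolysis. After assigning the peaks and checking their relative UV responses, she should divide the summed 2′-ester, 3′-ester and bis-ester amounts by the sum of all guanosine species. A donor-only blank will identify peaks to exclude. One sample checked against H1′ integrals, when the spectrometer is free, will reveal any loss on the column.

Donors that work should then go onto our labelled RNA, annealed to its complement so that internal 2′-hydroxyls contribute little. She should analyse it on a cold denaturing gel near pH 5, beside a duplex whose labelled strand ends in a 3′-phosphate and should stay almost free of product. That experiment can support a conclusion about RNA. The current chromatograms support one only about GMP.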